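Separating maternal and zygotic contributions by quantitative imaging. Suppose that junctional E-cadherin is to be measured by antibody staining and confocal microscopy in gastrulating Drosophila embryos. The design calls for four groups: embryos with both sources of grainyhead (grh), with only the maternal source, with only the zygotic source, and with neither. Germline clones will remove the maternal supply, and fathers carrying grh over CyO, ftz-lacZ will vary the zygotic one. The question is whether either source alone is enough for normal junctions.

Make the germline clones over an FRT GFP chromosome. For most genes one would choose ovoD, which allows only clones to produce eggs, but the common 2R FRT ovoD chromosome is zygotically lethal over grh alleles and leaves no females to work with. Disruption of grh by the insertion is a likely reason, though another lesion on the chromosome could be to blame.

1. Verify the incompatibility before building stocks. Without heat shock, cross balanced ovoD males to balanced females of two independent grh alleles and of an FRT control with wild-type grh. Count about 100 adults from each cross. Balancer homozygotes die, so a viable combination makes up about a third of the survivors. Its absence with both alleles, and presence in the control, demonstrates the problem.
2. Produce FRT42D grh/FRT42D GFP females with a source of FLP, and induce recombination. The GFP must be expressed maternally.
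3. Mate them to the heterozygous grh males, which must be free of GFP. Half the clone-derived embryos will then lack zygotic function as well.
4. Sort the living embryos by hand. Those without fluorescence come from mutant clones, because heterozygous germlines pass GFP into the egg. Save fluorescent siblings separately, and fix both sets.
5. Budget for a small yield, and combine stains in the same specimens.
6. Stain the two sets for lacZ side by side at matched stages, and count the striped embryos. About half of each should carry the balancer.

The last step decides whether embryos can be divided by paternal chromosome. When maternal grh is missing, very few seem to develop stripes, for reasons still unsettled, so a blank embryo cannot simply be scored as a zygotic null. Assigning the worst junctions to the null group would merely assume the answer.

Subdivide by lacZ only when both sets come out about half striped. In any other case, compare GFP-negative embryos with controls and state that their zygotic genotype is unknown.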